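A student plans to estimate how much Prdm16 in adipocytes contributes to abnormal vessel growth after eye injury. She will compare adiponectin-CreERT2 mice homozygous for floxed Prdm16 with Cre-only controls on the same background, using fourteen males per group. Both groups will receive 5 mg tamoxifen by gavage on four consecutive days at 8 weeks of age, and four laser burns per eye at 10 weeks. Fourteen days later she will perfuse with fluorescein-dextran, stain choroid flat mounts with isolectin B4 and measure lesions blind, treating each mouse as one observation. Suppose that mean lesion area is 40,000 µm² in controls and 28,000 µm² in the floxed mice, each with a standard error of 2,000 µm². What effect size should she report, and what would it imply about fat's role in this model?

The difference is 12,000 µm², with a standard error of about 2,800 µm². Both groups carry Cre and receive tamoxifen, so neither exposure alone explains it, and counting each mouse once gives the right error term. What needs more thought is where the deletion acts.

If the driver were active in the eye, a local loss of Prdm16 could be mistaken for an effect of fat. But to account for a 30% change, it would have to delete both alleles in a substantial share of some lesion-forming population, such as pigment epithelium or choroidal vascular cells, and those same cells would have to depend on Prdm16. Adiponectin drivers are strongly selective for the fat lineage, and the inducible version acts only in cells expressing it around the time of dosing. Dosing ends about ten days before lasering, so any expression induced by the injury would meet much less tamoxifen. Trace ocular recombination is possible, but it is an unlikely explanation for an effect this large.

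Isolectin B4 also labels microglia and macrophages, which could make reduced inflammation look like reduced vessel growth. Scattered cells would hardly account for nearly a third of an outlined lesion, though, and her fluorescein-dextran channel lets her see whether perfused vessel area follows the same pattern.

She should report a 30% reduction in mean lesion area, a ratio of 0.70, with a 95% confidence interval of roughly 16% to 41% reduction. In absolute terms that is 12,000 µm² (roughly 6,000 to 18,000), with p below 0.001. The reasonable reading is that adipocyte Prdm16 promotes laser-induced choroidal neovascularization in male mice, presumably through a systemic signal. It does not mean that fat accounts for exactly 30% of the response, since she has removed only one regulator, and it does not identify the depot or mediator.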